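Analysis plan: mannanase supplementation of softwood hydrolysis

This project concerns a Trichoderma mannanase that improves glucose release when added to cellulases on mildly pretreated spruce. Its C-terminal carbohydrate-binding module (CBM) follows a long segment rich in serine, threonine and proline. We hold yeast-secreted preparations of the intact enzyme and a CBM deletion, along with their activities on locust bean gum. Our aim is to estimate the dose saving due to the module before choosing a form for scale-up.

The deletion still ends in a linker that yeast is likely to glycosylate. Such a tail can impair biomass hydrolysis despite normal activity on gum, so comparing only the existing proteins could overvalue the CBM. Because evidence for this penalty is inconsistent, we will test for it at our intended solids loading.

**Constructs.** We will add a linker-free catalytic domain from the same yeast, retaining a few residues after its final predicted helix to protect folding. Hydrolyses will run well below the lowest of the three measured melting temperatures.

**Endpoint.** Replicate molar titrations will span at least a hundredfold range, with cellulases held constant. For several glucose targets at 72 hours, we will interpolate each construct's required dose, D.

**Estimates.** We will calculate D(linker-free)/D(intact) as the net benefit of module and linker, and D(deletion)/D(linker-free) as the tail's effect, each with a confidence interval.

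**Reporting.** A tail ratio near one will mean that the controls agree. If it is clearly higher, the net benefit will be our headline figure, with the tail ratio beside it.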